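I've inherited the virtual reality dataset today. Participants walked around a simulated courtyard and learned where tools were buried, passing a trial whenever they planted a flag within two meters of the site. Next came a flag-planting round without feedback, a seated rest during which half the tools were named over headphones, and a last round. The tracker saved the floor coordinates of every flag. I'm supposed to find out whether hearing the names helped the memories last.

Each flag comes from someone who was allowed to be two meters wrong, so people probably settled on their own burial sites. A spoken name can't correct those sites. Presumably it just reactivates them.

My instinct was to model final error with baseline error as a covariate. But a flag one meter north of the spade, later planted one meter east, would look unchanged despite moving about 1.4 meters. I need that movement itself: drift = sqrt((x2 − x1)² + (y2 − y1)²), using the two test rounds. I'll commit to it now, with distance from the true site as my secondary score.

Guesses make useless anchors, so I'll remove baseline errors more than two standard deviations above each walker's mean, then match named and unnamed tools on baseline error. Do personal offsets persist in a headset? I'll check, before splitting conditions, that mean drift is below mean final error for most walkers, and revert to error otherwise.

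Then I'll test the per-person differences, unnamed minus named, against zero. Better sensitivity isn't established, so I'll present both outcomes together.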